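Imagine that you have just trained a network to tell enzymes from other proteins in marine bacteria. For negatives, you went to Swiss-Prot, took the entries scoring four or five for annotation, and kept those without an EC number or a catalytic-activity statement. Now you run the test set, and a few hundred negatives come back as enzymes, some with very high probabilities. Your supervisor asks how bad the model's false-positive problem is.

Most of you would count those calls as mistakes and raise the threshold. But who established that these proteins aren't enzymes? Perhaps a tenth show other signs of catalysis, though evidence for that figure is limited, so check yours. Cover the predictions and read every negative's names, families, Gene Ontology terms and cautions. Make four piles: explicit enzymes, likely enzymes, proteins with a supported noncatalytic role, and unclear cases. Now uncover the predictions. If the enzyme piles are flagged disproportionately, your labels probably contribute. Show your supervisor the overall rate and the noncatalytic pile's rate, with and without the unclear cases.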